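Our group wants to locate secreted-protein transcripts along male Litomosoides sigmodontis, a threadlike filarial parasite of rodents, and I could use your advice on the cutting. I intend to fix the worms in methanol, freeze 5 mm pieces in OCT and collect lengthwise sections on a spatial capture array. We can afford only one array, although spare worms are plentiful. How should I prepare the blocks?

Pieces this slender leave little room for tilt. In methanol-fixed female Brugia malayi, re-embedding frozen pieces onto flattened OCT on the chuck leaves RNA integrity about the same and makes intact longitudinal sections easier to get, judging by bench experience rather than counts. The benefit in your species is unknown, so use those spares. Have one person alternately cut a few matched pieces each way, count intact full-length sections, and compare RNA integrity numbers in duplicate, pooling 2-3 pieces per extraction. Re-embed the pieces for your array unless that comparison shows no gain or poorer RNA.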